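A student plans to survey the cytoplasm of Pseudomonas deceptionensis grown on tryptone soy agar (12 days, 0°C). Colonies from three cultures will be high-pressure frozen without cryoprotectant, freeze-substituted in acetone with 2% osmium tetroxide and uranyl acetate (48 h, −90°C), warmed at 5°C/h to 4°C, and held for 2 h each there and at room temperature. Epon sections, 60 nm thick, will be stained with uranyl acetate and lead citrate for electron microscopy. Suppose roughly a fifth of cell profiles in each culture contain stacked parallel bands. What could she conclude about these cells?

The cells were frozen without cryoprotectant, so the first thought is whether ice could have pushed the cytoplasm into bands. For that to happen, freezing would have to be poor in all three cultures, and the damage would have to mimic an ordered structure. Neither is likely. A thin layer of colony material is a dense paste of small cells and extracellular matrix, well suited to high-pressure freezing without additives. Ice damage also typically leaves irregular pale spaces within a mesh of compressed material, rather than discrete, parallel stacks, and she would recognise it in the same micrographs. The osmium and uranyl acetate act on cells that are already immobilised, which avoids the membrane rearrangements that produce mesosomes during conventional chemical fixation.

She can therefore reasonably conclude that P. deceptionensis reproducibly forms organised, stacked cytoplasmic structures after 12 days on this medium at 0°C. They appear in about 20% of profiles, and the share of whole cells carrying them is probably higher, because a 60 nm section samples only a thin slice of each cell and shows layers clearly only when they are roughly edge-on.

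She should describe them as stacks of parallel bands and report their length, spacing, number per stack and position relative to the plasma membrane. What they are made of, what they do and whether cold induces them would be questions for further experiments.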